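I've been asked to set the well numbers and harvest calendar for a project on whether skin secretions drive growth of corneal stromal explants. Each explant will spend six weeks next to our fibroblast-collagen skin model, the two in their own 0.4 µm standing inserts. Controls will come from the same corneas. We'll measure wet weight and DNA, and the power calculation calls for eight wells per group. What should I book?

Donor variation is what everyone will ask about, but matching within corneas takes care of that. What bothers me is that the count assumes every well still holds two separate populations after six weeks, when one of them can crawl. If compartments mix, replication doesn't average the error away. It just estimates the wrong quantity more precisely.

For us, stray dermal fibroblasts would push weight and DNA upwards and pass for stromal outgrowth. Eight wells could agree beautifully on a secreted growth effect that was partly added skin cells.

And fibroblasts from these models can get into the next insert, fine membrane notwithstanding, wrapping specimens in cells and matrix by around week three. That is only halfway through our run. How they travel is unknown, and other groups' experience is mixed, so I can't borrow a failure rate. I need to check our plates before fixing the number.

I'll book a full-length pilot with stably fluorescent fibroblasts, weekly imaging, and a few models facing empty inserts. It needs spare wells to fix on days 14 and 21, in case the membranes image badly. On day 42, microscope time comes before any lifting, rinsing or weighing, so that I can search each explant for label against unexposed controls. If I find it, we'll try hanging inserts and look again. Then I'll book enough wells to expect eight verified ones per group, keep the same checks in the main run, and report the crossover fraction with the results both including and excluding those wells.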